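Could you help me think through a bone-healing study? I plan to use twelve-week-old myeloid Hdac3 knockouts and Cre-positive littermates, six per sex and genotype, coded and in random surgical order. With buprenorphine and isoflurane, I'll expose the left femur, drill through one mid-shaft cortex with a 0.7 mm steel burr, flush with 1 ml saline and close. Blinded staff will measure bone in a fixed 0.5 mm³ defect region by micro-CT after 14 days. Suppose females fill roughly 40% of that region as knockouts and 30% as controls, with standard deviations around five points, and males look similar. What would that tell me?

If this result proved misleading, I would look first at the starting hole, which a day 14 scan cannot fully reconstruct. Incomplete or uneven drilling could mimic healing, but it would have to favour knockouts consistently. With one burr size, coded animals and random order, it should mostly add scatter already included in those five-point deviations.

I would next suspect pre-existing bone counted within the fixed region, since knockouts might have thicker cortices. Ten points represents 0.05 mm³, whereas the entire drilled plug is roughly 0.08 mm³, assuming a 0.2 mm cortex. A modest thickness difference at the margins is unlikely to supply that much, provided the region is centred on the hole and excludes the opposite cortex.

I would read this as good evidence that myeloid Hdac3 deletion increases bone fill at day 14, by about ten percentage points, or a third relative to controls. The 95% interval is roughly 4–16 points within each sex, and Cre-positive littermates account for Cre itself. The effect appears in both sexes, although a modest sex difference could be missed. Distinguishing greater formation from reduced resorption would take histomorphometry, and showing stronger bone would take mechanical testing.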